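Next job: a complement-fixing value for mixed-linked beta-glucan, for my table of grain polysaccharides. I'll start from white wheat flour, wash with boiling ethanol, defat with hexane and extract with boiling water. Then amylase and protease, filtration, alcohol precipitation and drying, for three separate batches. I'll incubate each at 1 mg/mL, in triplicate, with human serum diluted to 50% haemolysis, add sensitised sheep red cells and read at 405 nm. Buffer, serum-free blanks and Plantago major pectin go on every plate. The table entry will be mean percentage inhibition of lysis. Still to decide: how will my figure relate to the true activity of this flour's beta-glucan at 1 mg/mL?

Hot water extracts soluble polysaccharides generally. Amylase and protease remove starch and protein, but alcohol then precipitates the remaining polymers together, so nothing here selects for beta-glucan. White wheat flour contains roughly 0.2% beta-glucan, much of it poorly soluble, against roughly 0.5% water-extractable arabinoxylan. My powder will therefore probably be mostly arabinoxylan, with some arabinogalactan and only a minor share of beta-glucan.

That is enough to spoil the entry. Each well will hold far less than 1 mg/mL beta-glucan, and the other polymers may consume complement themselves. If they are inert, I could underestimate its activity, and if they are active, I could greatly overestimate it. Neither the plate controls nor agreement among batches will distinguish these cases.

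My figure will describe a crude wheat extract and cannot be converted to a beta-glucan value. I'll add a glucanase-free xylanase digestion, fractionate, and confirm purity by a lichenase-based assay and sugar analysis. Then I'll retest at 1 mg/mL, checking that lichenase digestion removes any activity.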